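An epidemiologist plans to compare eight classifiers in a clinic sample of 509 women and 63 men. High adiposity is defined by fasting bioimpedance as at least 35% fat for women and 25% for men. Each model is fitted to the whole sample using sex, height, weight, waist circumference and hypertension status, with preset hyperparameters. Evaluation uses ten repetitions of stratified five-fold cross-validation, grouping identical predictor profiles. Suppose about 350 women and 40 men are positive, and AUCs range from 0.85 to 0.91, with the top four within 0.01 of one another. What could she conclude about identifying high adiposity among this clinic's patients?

Because women and men are labeled at different thresholds, a pooled model might earn credit simply for recognizing sex. That would require substantially different positive rates. Here they are about 69% in women and 63% in men, so sex alone gives an AUC of about 0.51, which cannot explain values of 0.85 to 0.91. Sex is also a predictor, allowing the models to adjust for the different relationships between body size and the label. That is legitimate use of information available in the clinic.

The imbalance does limit whom the result describes. AUC compares positive with negative patients, and about 78% of those pairs consist of two women, while only about 1% consist of two men. The pooled figure should therefore be close to the performance in women. With only 23 negative men, performance in men remains imprecise.

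The reference measurement also matters. Bioimpedance equations commonly use height, weight and sex, so some agreement comes from shared inputs, and device errors related to body build will not average away. Fasting reduces variation from meals without removing that overlap. This could overstate accuracy against an independent measure of fat, but it does not undermine prediction of the outcome as she defined it.

She can conclude that these routine measurements discriminate bioimpedance-defined high adiposity well among this clinic's predominantly female patients, with grouping preventing identical profiles from inflating the estimate. The top four models are practically tied, so calibration and simplicity should guide the choice. Before use, she should report sensitivity, specificity and predictive values at a chosen cutoff, bearing in mind the 68% prevalence. Claims about men specifically, or about other clinics, would need more data.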